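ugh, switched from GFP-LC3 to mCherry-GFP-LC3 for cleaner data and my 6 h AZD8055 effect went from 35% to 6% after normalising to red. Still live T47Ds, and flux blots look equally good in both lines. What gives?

My best bet is that red is falling along with green, so dividing by it cancels most of your effect. With equally good flux blots, the difference is probably in the readout. Pull up the separate green and red medians from your existing files. If green still drops 35%, red must be dropping about 30%, which points to the first two causes below. If green barely moves, go to the third.

1. Red is being lost through autophagy too. mCherry travels to the lysosome on the same molecule as GFP, and although it tolerates acid, it isn't immune to proteases, so by 6 h it can fall almost as far. This doesn't happen in every line, so check whether bafilomycin rescues both colours. If it does, skip the ratio and score GFP loss as autolysosome formation and mCherry loss as degradation.

2. Some of the original 35% wasn't autophagy. AZD8055 suppresses translation and reduces cell size, which lowers reporter per cell. GFP alone counts that as degradation, whereas the ratio removes it. In this case, much of the drop will persist in baf, and you should report only the part that baf prevents.

3. The new line expresses more reporter. A large cytosolic pool hides the fraction being delivered, even while endogenous LC3 turns over normally. Gate low, medium and high expressers, and sort the dimmer cells if they respond better.

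To settle it, run both lines side by side for 6 h with DMSO, AZD8055, 100 nM baf, and both drugs together. Compare AZD8055 against DMSO and the combination against baf alone, since baf also blocks basal turnover. Add a 16 to 24 h DMSO and AZD8055 pair, because the ratio often separates better as red accumulates in lysosomes. Leave baf out of that pair, as long exposures become toxic.

If you score the colours separately, correct for nonspecific dimming with identically treated T47Ds expressing mCherry-GFP without LC3. For each colour, divide drug/DMSO in the LC3 line by drug/DMSO in the control line, and subtract the result from 1.

If you need to stay at 6 h, your old line with a baf control is also a perfectly respectable assay. For a true internal reference, GFP-LC3-RFP releases a red protein that stays largely cytosolic, although it also benefits from longer treatments.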